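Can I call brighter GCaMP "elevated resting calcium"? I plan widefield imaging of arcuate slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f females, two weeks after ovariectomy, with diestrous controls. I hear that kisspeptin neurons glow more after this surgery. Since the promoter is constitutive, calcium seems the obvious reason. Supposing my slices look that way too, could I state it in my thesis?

Not from brightness alone. Ovariectomy does raise resting fluorescence severalfold in this preparation, without more frequent baseline events or evidently more GCaMP6f on a western blot. Higher calcium between events is plausible but unproven, and blotting bulk tissue could overlook a modest gain in indicator per cell. Your claim would need calibrated ratiometric or lifetime measurements.

Measure brightness at one nonsaturating setting. For activity, pilot both groups with your strongest stimulus and, if no setting fits both, adjust the light to match baselines well below saturation. In the thesis, write "higher resting fluorescence" and offer calcium as a possible explanation.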